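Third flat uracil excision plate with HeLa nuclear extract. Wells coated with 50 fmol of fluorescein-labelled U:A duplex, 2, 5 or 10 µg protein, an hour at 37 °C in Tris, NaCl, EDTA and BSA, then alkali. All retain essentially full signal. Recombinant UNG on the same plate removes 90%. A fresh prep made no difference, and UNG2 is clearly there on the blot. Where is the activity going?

My best bet is that DNA-binding proteins in the extract are covering your 50 fmol of duplex, so UNG2 can't reach the uracil. Your buffer has no other DNA to soak them up, and you can't rely on BSA or moderate salt to keep them off. Above roughly 0.5 µg per well, more extract can give less cleavage.

Add 1 µg/ml herring sperm DNA to all samples and standards. Poly(dI-dC) or unlabelled, uracil-free duplex are alternatives. Titrate at your highest load, choosing the least competitor that gives maximal cleavage without affecting the standards. Then try 0.1 to 5 µg of extract and work where activity is proportional to protein.

To check the cause, preincubate wells without competitor in reaction buffer, extraction buffer at your usual carryover, or 5 µg of extract, then add recombinant UNG.

- If only the extract blocks it, even with UNG in excess, masking is likely.
- If extraction buffer also blocks it, suspect salt, since nuclear extracts can contain about 0.4 M. Desalt or omit the reaction NaCl, aiming for about 50 mM overall.
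- If neither blocks a just-sufficient dose, your UNG2 is probably inactive or too slow under these conditions, which a blot won't reveal. Include fresh 1 mM DTT and protease inhibitors during extraction, and try U:G or single-stranded substrate, which usually turn over faster.

If the plate stays flat with competitor, incubate extract with a labelled uracil oligo in solution, treat with hot alkali and run a denaturing gel. Include a Ugi control to confirm that any cleavage comes from UNG. Activity there points to poor access at the well surface, so use a longer tether or stay with gels.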